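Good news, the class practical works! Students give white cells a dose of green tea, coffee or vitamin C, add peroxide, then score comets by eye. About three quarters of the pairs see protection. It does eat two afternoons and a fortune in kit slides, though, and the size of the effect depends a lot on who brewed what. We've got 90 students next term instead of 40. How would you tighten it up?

I'd make the drinks centrally, replace the kit slides with home-coated ones, and fit the wet work into one afternoon, with scoring from images afterwards.

1. Prepare one batch of each drink, for example 1 g of tea in 100 mL at 80 °C for five minutes, and 1% instant coffee. Filter and freeze single-use aliquots, since both generate peroxide on standing. Make vitamin C fresh. Pilot a few dilutions, because stronger doses can cause damage.

2. Dip ordinary frosted-end slides in 1% normal agarose, wipe the backs and dry overnight. They keep for months. Students add cells in about 0.7% low-melting agarose, two gels per slide. Homemade lysis and electrophoresis solutions save more.

3. Give each pair one antioxidant and four gels: untreated, peroxide alone, antioxidant alone and both. That makes 90 slides, with 15 pairs per antioxidant. Check tank space, as three sessions of 30 students may be easiest.

4. Supply one cell suspension and freshly diluted peroxide. Try 25 to 100 µM for five minutes on ice, and choose a dose giving mid-range scores. Wash the drinks off first so that they don't simply react with the peroxide in the tube.

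5. Allow 30 minutes for pretreatment, an hour for lysis, 20 minutes for unwinding and 20 minutes at about 1 V/cm. With handling, that takes roughly four hours. If your slot is shorter, hand out pretreated cells. Neutralised, dried slides can wait for a demonstrator to stain and photograph them.

6. Have students score 50 comets per gel from 0 to 4, using coded images and a shared reference chart, then pool the results. If photographing 180 gels is too much, keep a short second session at the microscopes.

Rehearse once with the new slides, since gels floating off is the likeliest snag, and save those images for pairs whose gels fail. Three quarters seeing protection is already good for a class, so I'd leave the biology alone.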